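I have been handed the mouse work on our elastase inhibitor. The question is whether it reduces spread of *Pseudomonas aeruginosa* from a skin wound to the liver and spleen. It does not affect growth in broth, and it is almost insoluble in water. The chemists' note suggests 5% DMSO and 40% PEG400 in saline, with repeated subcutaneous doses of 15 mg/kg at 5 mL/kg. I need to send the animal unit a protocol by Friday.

Above all, I must replace that solvent mixture with something biologically inactive. PEG400 at that strength stops *Pseudomonas* growing, and the blend can reduce organ counts and inflammation even from a distant injection site. Giving it to the controls would not rescue me, because both groups could improve and leave our inhibitor little to prevent.

I need 15 ÷ 5 = 3 mg/mL. I will stir the powder into 10–20% w/v sulfobutylether-β-cyclodextrin in sterile water, check pH and tonicity, sterile-filter the clear solution, and assay its strength and stability.

I cannot assume cyclodextrin is inert either. I will look for slower growth of our strain with each ingredient and the full vehicle, against plain medium with equal nutrients. Then I will give infected mice either vehicle or the same volume of saline, with our real route, schedule and readouts. That pilot matters because the animal evidence for masking comes from just one heavily dosed model. I will proceed only if any difference is small next to the benefit we expect, and retain both controls.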